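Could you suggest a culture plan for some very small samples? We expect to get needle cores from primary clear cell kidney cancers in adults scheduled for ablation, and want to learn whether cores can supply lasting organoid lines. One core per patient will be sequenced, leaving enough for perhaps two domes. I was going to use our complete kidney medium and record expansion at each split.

Give both domes medium that contains EGF but lacks R-spondin1 and A83-01, starting on day one. Your cores sample a cancer whose organoids are known to form without that pair, although almost all need EGF. Normal kidney organoids lose growth without either supplement, so your complete medium risks encouraging any healthy tubules the needle collects.

Choose a VHL mutation or 3p loss confirmed in the sequenced core, and compare its level at the second or third split. Score a retained marker as a successful derivation. If it dwindles, first try picking and genotyping individual organoids.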